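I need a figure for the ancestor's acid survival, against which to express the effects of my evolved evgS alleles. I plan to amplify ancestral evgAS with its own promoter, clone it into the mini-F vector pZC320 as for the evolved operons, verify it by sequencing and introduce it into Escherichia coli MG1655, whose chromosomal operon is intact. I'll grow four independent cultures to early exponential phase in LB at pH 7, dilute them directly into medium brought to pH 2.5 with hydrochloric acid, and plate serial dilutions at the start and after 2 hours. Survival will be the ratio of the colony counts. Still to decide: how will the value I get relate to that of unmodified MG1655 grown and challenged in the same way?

The comparison turns on whether a second, ancestral evgAS operon changes the state of the cells before they meet the acid. This kind of challenge was developed on laboratory E. coli, including K-12, and relies on exponential cells at neutral pH having their acid resistance systems largely off. Your host and growth conditions fit that requirement.

Extra gene dosage is the main way your construct could break it. Strong overproduction of EvgA can activate the YdeO and GadE cascade without a signal, making exponential cells acid resistant. However, pZC320 is maintained at roughly one or two copies per chromosome, and you are using the native promoter. That means roughly two to three times the normal gene dosage, with sensor and regulator increased together, far short of typical multicopy or induced expression. Ancestral EvgS should also remain largely inactive in LB at pH 7, since its activation is favoured by mild acidity with alkali metal ions. Direct dilution to pH 2.5 gives little opportunity for adaptive gene expression. A small rise in basal expression is possible, but the orders-of-magnitude protection associated with constitutive alleles is unlikely.

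The assay also relies on having enough survivors to count, and on those survivors not being leftover stationary-phase cells, which are much more resistant. This could affect a low baseline in either strain, but would not specifically separate them. Allow several generations after a large dilution of the overnight culture, and plate the least diluted samples as well. If no colonies appear, report a detection limit and express the evolved effects as minimum fold increases.

I expect your ancestral construct to survive about as poorly as unmodified MG1655, probably well below 1% after two hours as a rough estimate. It is the appropriate reference for the evolved alleles because it matches their vector, gene dosage and intact chromosomal operon.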